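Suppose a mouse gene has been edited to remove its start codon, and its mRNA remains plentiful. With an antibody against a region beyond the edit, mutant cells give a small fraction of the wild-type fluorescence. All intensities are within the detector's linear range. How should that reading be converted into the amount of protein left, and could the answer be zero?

Measure background in an independent null verified to lack the transcript, stained alongside. Each intensity is background plus protein signal. Assuming equal background, the null reads N = B, wild type reads W = B + P, and the mutant reads M = B + fP. Thus f = (M − N)/(W − N), a first estimate of the fraction left.

Using the mutant as the blank forces f to zero. Yet surviving mRNA can yield protein, as with mouse Ki-67, though other genes may differ. Call the signal background if M matches N, and leave it unresolved until N is measured.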